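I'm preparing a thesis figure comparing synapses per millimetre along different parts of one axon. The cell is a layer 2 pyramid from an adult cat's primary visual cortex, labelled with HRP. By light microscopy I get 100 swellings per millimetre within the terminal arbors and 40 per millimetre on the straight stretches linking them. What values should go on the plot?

Plot about 100 synapses per millimetre for the arbors and 22 for the stretches, multiplying your densities by 1 and 0.55 respectively. Arbor swellings are nearly always synaptic, whereas almost half of those on straight stretches just enclose mitochondria, with no vesicles. Your raw densities capture the wider spacing but miss this second difference.

Show 16 to 28 for the stretches, using factors of 0.4 and 0.7. Calibration data are scarce, so that span may be optimistic. Serial electron microscopy of your own swellings would check it.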